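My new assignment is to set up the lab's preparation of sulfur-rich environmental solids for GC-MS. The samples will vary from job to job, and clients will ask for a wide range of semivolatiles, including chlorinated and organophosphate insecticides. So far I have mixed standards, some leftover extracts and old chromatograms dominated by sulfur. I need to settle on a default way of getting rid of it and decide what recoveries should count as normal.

The obvious move is to read the copper warning in EPA Method 3660B and go straight to tetrabutylammonium sulfite or gel permeation. Before doing that, I should ask what form of copper is meant. The damage to heptachlor, malathion, ethion and diazinon is associated with fine powder. For properly prepared coarse granules, normal solvent recovery should be around 85–90%, with little separating those four. Sulfite would mean more handling, and its worst recoveries tend to be lower. Granules will be my default.

First, I will order high-purity copper at 10–40 mesh, which is roughly 0.4–2 mm, and write that size into the procedure so nobody substitutes powder. After activation with concentrated hydrochloric acid, it needs nine rinses: three in ultrapure water, followed by three in methanol and three in dichloromethane. I will spoon it into each extract, about half a teaspoon per addition, until an addition no longer discolors. The vials then stay refrigerated until morning, when any further discoloration calls for more. Small surface area is only the likely reason this is gentle, so I will keep the rinsing and chilling too.

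Next comes validation, since an occasional analyte may still lose half. I will treat standards in triplicate, add internal standard once cleanup is over, and normalize every response to it. Recovery is then 100 × treated/untreated. A treated blank will reveal any phthalate or adipate background. If I compare alternatives, I will look at the 10th percentile, because a median conceals the few bad performers. Should the four pesticides land far under 80%, I will investigate grain size, acid carryover and copper quantity before giving up.

Finally, the evidence is narrow, covering isooctane at 1 ng/µL. I cannot assume it extends to heat, longer contact, other solvents, much lower levels or real samples. I will therefore spike a leftover extract, deduct what it already contained, and check both recovery and the loss of sulfur at m/z 64 and 256.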